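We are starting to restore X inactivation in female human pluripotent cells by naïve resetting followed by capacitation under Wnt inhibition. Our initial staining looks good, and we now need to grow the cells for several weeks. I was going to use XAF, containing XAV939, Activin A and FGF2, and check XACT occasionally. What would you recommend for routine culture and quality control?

Move the cells into E8 when capacitation ends, banking some first. Ongoing Wnt inhibition in XAF does not safeguard silencing: expect XIST to fade over several weeks, whereas E8 preserves it longer.

Measure this erosion by counting nuclei that have lost both their XIST cloud and their H3K27me3 domain, at baseline, three weeks and harvest. XACT alone misleads because recently inactivated chromosomes sometimes retain it. Harvest early, and restart from the bank if losses keep growing. This advice has little replication, so try both media on one batch of your line.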